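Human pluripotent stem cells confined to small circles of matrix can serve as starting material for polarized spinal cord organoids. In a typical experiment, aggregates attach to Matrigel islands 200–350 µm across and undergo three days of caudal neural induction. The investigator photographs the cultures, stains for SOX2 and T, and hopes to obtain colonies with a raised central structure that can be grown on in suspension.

Success depends strongly on coverage when induction begins. Although fully covered islands look ready, they mostly develop into domes. Add 10 µM SB431542 and 3 µM CHIR99021 while most islands are at least about half covered and bare matrix is still visible. If that moment has passed, reseed with fewer cells.

Judge shape from confocal side views, since domes and protruding colonies alike usually have a SOX2-positive center and T-positive edge. The density effect is known mainly from qualitative observations in one line, so compare several starting coverages when adopting another.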